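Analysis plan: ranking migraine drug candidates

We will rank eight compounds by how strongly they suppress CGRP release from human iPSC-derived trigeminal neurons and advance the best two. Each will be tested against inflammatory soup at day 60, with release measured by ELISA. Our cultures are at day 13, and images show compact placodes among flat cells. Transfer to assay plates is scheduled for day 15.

The ranking requires soup-evoked release, so we will transfer the flat cells along with the placodes. They appear to sustain peptidergic fate, and picked placodes lose CGRP, leaving little to inhibit. We will dissociate the entire culture with Accutase and seed 200,000 total cells/cm² on Matrigel in maturation medium containing 2 µM forskolin. Because forskolin stimulates release, its concentration will match across conditions. Evidence for this approach is limited, so before ranking compounds we will confirm that release with soup divided by release with vehicle is roughly three to five.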